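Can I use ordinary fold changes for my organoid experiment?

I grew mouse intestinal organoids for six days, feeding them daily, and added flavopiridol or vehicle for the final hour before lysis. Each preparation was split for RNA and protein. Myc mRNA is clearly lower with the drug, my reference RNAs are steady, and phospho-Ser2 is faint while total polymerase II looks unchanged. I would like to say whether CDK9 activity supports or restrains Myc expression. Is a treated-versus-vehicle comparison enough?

The standard analysis takes treated samples to represent low kinase activity, and its weakness is that a long exposure allows time for adaptation. Zebrafish larvae kept in flavopiridol for days can regain Ser2 phosphorylation despite daily dosing, while Cdk9 accumulates and gata4 goes from below control to above it. With other CDK inhibitors, a transcript in human cancer cells can bounce back within a day while phosphorylation is still suppressed. That is why a late endpoint needs both readouts from the first few hours as well as from harvest.

Your cultures are six days old, but they spent just one hour in the drug, and your blot shows inhibition in the very material that supplied the RNA. This is the window from which direction should be read, so your comparison is enough.

For each preparation, subtract the reference Ct from the Myc Ct, then subtract the vehicle difference from the treated difference. Summarise these ΔΔCt values across independent preparations and report 2^(−ΔΔCt). The decrease is consistent with CDK9 supporting Myc expression, with the usual qualification that flavopiridol has other targets.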